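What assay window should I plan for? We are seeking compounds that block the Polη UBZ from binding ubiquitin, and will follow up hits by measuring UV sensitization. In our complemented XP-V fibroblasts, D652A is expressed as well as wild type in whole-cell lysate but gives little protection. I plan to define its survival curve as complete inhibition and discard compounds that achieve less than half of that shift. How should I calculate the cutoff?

Your benchmark rests on one point mutant, checked only in whole-cell lysate. Such mutants can accumulate poorly on chromatin and rescue much worse than Polη lacking the entire UBZ. A compound that simply blocks binding might therefore fail your cutoff.

Recalibrate first with two more pools. One should express residues 1–511 plus a nuclear localization signal. The other should express full-length Polη mutated in PIP2, the PCNA-binding box that truncation removes. Blot nuclease-released chromatin from all pools before and after UV. Using the dose leaving 37% survival, calculate rescue lost as (wild type − construct)/(wild type − vector).

If D652A is low on chromatin and loses more rescue than the truncation, take the truncation's loss minus the PIP2 mutant's loss as your provisional window, and halve that for the cutoff. It may be narrow. To check whether PCNA binding is compensating, compare the same pair with PIP1 and PIP3 also mutated.

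Keep the threshold flexible, because the truncation removes other regulatory and partner-binding sites, and a drug-bound domain need not behave like a missing one.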